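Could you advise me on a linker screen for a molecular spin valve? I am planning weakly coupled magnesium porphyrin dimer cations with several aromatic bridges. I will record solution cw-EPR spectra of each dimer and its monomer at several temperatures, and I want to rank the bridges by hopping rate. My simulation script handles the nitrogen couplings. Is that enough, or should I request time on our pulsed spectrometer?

Run a comparison first. Nitrogen-only simulations can fit zinc analogues poorly despite a convincing averaged room-temperature match, possibly because hopping also modulates unresolved proton couplings.

At temperatures where tumbling is fast, fit each dimer using nitrogen plus a fixed Gaussian width that reproduces its monomer. Repeat with realistic trial protons exchanged too, around 1 MHz for aryl positions, and the residual width refitted.

If both fit well and the rates agree within uncertainty, keep the simpler model. Otherwise, request ENDOR time, fit a spin-distribution model to those spectra, and exchange its largest proton couplings alongside nitrogen.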